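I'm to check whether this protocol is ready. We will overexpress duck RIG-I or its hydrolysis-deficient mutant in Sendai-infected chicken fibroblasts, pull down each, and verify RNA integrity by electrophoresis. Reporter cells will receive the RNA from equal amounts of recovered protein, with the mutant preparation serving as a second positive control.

The obvious worry is degradation, but the integrity check covers that. I'm more struck that we expect a finite binder to catch its rare target while less able to shed anything else. Whatever a rival holds is unavailable to the intended partner. In cell-free translation, natural transfer RNAs can seize codons meant for laboratory-made ones, probably because chemical modifications make them stronger contenders.

Here host RNA could seize the sensor through sheer abundance. Our positive control would go blank, and we'd blame the transfection.

With human RIG-I, the hydrolysis mutant's RNA is essentially non-stimulatory, far below what dilution predicts, probably for this reason. I can only suspect it of the duck protein, but I'll make wild type the sole positive control. I'll add an irrelevant-protein pulldown, read 250 ng of mutant RNA against wild-type dilutions, correct for yield, and measure viral RNA in inputs and pulldowns.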